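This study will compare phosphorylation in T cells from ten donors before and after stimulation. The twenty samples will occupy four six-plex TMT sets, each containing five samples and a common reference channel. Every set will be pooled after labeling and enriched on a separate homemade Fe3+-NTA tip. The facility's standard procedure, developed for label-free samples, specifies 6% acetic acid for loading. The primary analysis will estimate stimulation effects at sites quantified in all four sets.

Recovery will be established before any donor set is enriched. TMT-bearing phosphopeptides can fail to bind Fe3+-NTA or TiO2 under conditions validated without labels. Reference normalization will neither reveal nor repair this, since the reference is depleted along with the samples. Weak sites would simply drop out of the primary analysis.

We will therefore specify aqueous 0.5% acetic acid, at approximately pH 3, for tip equilibration and loading. The stringent wash, 1% trifluoroacetic acid in 80% acetonitrile, will come only after binding.

Because 0.5% is not a proven optimum, surplus labeled reference will be divided equally between this buffer and the facility's. We will report phosphopeptide counts, specificity and precursor areas for shared peptides. Unbound and wash fractions will be dried, desalted and enriched again at 0.5%.

Recovery per peptide will be calculated as E/(E+F), with E the initial eluate area and F the repeat eluate area. We will describe this as optimistic, since material missed twice goes uncounted. Specificity alone will not qualify a buffer, and one confirmed condition will serve all four sets.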